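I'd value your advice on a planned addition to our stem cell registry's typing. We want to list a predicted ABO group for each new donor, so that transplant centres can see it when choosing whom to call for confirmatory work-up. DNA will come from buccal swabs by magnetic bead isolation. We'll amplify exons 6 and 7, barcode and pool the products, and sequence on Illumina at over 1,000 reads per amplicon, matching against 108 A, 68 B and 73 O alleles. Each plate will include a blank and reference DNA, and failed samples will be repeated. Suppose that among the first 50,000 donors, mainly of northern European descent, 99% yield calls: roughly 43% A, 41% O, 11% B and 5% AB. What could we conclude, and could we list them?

Exons 6 and 7 leave part of the gene unread, including the promoter, the intron 1 enhancer, and the earlier exons and their splice sites. Variants there can weaken or abolish antigen expression, so an occasional donor predicted to be A or B will type differently by serology. Bombay phenotypes, which depend on FUT1, will also be missed.

What matters is how often that happens and what an error would cost. These two exons encode most of the enzyme, including its catalytic domain, and contain the c.261 deletion behind most O alleles, the common non-deletional O variant, and the substitutions that distinguish A from B. In donors of mainly northern European descent, group-changing variants elsewhere are rare, and I would expect them to affect well under 1%. Your listing also only helps centres choose whom to call. Serology at work-up will catch a discrepancy before donation, and an ABO mismatch does not itself preclude a stem cell transplant. The missing sequence is therefore no reason to hold back.

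You could conclude that the workflow gives calls for about 49,500 of 50,000 donors, with the distribution expected for this population. Those frequencies argue against a large systematic error, while the blanks and reference DNAs check each plate, although frequencies alone do not measure individual accuracy. Yes, list the calls as genotype-predicted ABO groups, to be confirmed serologically at work-up, and leave the remaining 1% blank until resolved.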